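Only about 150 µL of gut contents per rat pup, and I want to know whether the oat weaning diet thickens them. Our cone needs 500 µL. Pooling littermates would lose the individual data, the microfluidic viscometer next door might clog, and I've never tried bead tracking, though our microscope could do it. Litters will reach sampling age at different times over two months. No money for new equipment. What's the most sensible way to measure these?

I'd use bead tracking on each pup's supernatant, since it needs only about 10 µL and you may recover just 50 µL. Allow a week to practise on water, glycerol solutions and an oat extract checked on your cone.

- Sample the same gut segment at a fixed time after feeding. Spin cold at about 12,000 g for 10 minutes and measure that day, since freezing can hide beta-glucan's thickening, probably by taking it out of solution.
- Add 1 µm fluorescent beads, ideally PEG-coated to limit sticking, in no more than 5% of the sample volume. Seal in a slide chamber with a spacer.
- At a constant, recorded temperature, film several 30-second clips at about 30 frames per second, at least 20 µm from the glass.
- Track 50 or more beads with TrackMate or trackpy, both free. Subtract drift, check that mean squared displacement is linear with time, and calculate viscosity using the Stokes-Einstein equation.

Split each litter between diets if you can, include litter in the analysis, and run a glycerol standard every session to keep the two months comparable.

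If you must freeze samples, read each supernatant both unheated and after 10 minutes at 80°C, tightly sealed and cooled before adding beads. Heat controls too, as they can also thicken. Heating may not restore the original viscosity, so first check a few against their fresh readings.

If beads clump or stick in mucus, try the microfluidic instrument with twice-spun supernatant, which lowers the clogging risk, provided its minimum volume suits. Pooling within litter and diet is the last resort. Avoid diluting to 500 µL, because that could erase the thickening you're looking for.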